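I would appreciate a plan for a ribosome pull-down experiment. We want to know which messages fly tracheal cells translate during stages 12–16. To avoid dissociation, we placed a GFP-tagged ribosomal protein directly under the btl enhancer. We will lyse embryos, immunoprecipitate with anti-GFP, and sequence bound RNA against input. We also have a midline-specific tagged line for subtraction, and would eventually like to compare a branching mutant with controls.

Establish which tissues make your tagged ribosome before collecting any lysate, and be ready to replace the enhancer. Although btl is the standard for viewing trachea, its activity reaches amnioserosa, lateral ectoderm and endoderm in addition to midline. The antibody will recover ribosomes from all of them, and your subtraction line covers only one.

1. Mount embryos carrying this exact transgene from each of stages 12–16. Image their full depth at high gain and catalogue all expression. Broad, faint sheets of cells can supply a lot of RNA.

2. If those extra tissues appear, move the tag to another enhancer, or make its expression depend on two drivers that intersect only in trachea. Repeat the imaging. Do not assume that btl-GAL4 solves the problem.

3. Perform trial pull-downs at several wash strengths. Quantify bound RNA relative to input by qPCR for trachealess, single-minded, a transcript from each remaining tagged tissue, and mesodermal twist.

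4. Compare the ratios. A trachea-only message should be enriched by about p/f, the tracheal fraction of bound RNA divided by the tracheal fraction of input. Expression outside trachea and translation efficiency also affect trachealess, so it is no purity meter. If twist lingers, wash harder. If other tissues' markers rival trachealess, return to step 2. Cell sorting with btl can yield as little as twofold enrichment, but that guidance is thin and may not transfer to pull-downs, so rely on your own ratios.

5. Once you have sequences, divide genes into half-unit log2 abundance classes. Count how many in each have in situ patterns that are tracheal, ubiquitous, elsewhere or blank, remembering that blanks can be false negatives.

6. If specificity remains limited, report RNA from reporter-expressing cells and verify priority genes in stained embryos. The mutant comparison will still be useful, provided staining shows where each change occurs.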